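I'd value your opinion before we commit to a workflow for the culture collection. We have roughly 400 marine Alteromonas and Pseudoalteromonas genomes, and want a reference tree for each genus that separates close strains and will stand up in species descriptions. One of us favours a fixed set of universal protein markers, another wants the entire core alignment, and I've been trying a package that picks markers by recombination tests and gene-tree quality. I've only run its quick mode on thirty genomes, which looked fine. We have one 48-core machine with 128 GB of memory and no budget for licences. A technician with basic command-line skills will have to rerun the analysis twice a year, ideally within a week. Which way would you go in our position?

I'd go with your filtered markers, selected separately for each genus and then frozen. Universal proteins are too conserved to separate close strains, while the entire core is slower to analyse and includes recombinant loci, which are common in both genera.

Do the selection in the full mode, though. If your package is GET_PHYLOMARKERS, that means IQ-TREE instead of FastTree, whose supports can run so much higher that the same cutoff rejects hardly any genes. Start with a mean SH-aLRT cutoff of 0.7 to 0.75 (70 to 75 in raw IQ-TREE output), and report it with the program, model and fraction retained. Thirty genomes say little about the full job, so time 50 loci across your larger genus first. I'd expect days on your machine, with one gene per core and IQ-TREE's `-fast` search.

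- Keep genomes that are at least 95% complete and under 5% contaminated by CheckM2, and annotate them all with the same Bakta version. Include every available type strain and two or three outgroups.
- Find single-copy core genes using representatives dereplicated at about 99% ANI, since clustering is the likeliest bottleneck. Avoid the 95% protein identity defaults meant for single species.
- Run the filters and aim for roughly 100 to 300 markers per genus, saving an HMM for each to retrieve it from every genome.
- Concatenate the codon-aligned nucleotides and run IQ-TREE with gene partitions, model selection and 1,000 replicates each of ultrafast bootstrap and SH-aLRT.

The technician then only needs one script, in a pinned conda environment, that checks new genomes, extracts the markers, aligns them and rebuilds the trees. That should fit comfortably within a week, and all the software is free. Reselect markers only when a divergent lineage arrives or recovery drops.

Your colleagues' options still have a place. Run the whole core once as a cross-check, and use universal proteins to confirm genus placement. For strains that remain inseparable, use a within-species genome alignment with Gubbins.

For species descriptions, reviewers will also expect ANI and digital DNA-DNA hybridisation against the nearest type strains, with boundaries of about 95 to 96% and 70%, plus a 16S comparison.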